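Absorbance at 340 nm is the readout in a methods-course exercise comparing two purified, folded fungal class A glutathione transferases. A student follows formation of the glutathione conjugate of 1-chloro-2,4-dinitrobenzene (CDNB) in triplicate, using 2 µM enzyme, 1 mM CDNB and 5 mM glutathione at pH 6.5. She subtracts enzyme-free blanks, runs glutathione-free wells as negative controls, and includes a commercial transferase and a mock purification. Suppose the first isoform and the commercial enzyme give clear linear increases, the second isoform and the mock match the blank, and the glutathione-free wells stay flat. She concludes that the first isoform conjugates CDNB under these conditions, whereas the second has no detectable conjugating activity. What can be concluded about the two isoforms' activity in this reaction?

Let's start with whether the first isoform's increase could be something other than conjugation. CDNB reacts with glutathione spontaneously, but pH 6.5 keeps that slow and she subtracts the blank. Protein aggregation, or CDNB reacting with the protein itself, should show up in the glutathione-free wells, and those are flat. A host transferase carried through purification should appear in the mock, which matches the blank. So the positive looks real.

The negative needs more thought. The commercial enzyme shows that the reagents and reader work, but 2 µM is a lot of enzyme. Could the second isoform be so fast that it finishes before the first reading? Full conversion of 1 mM CDNB, at about 9.6 absorbance units per millimolar per centimetre, would leave those wells at or beyond the reader's limit. They match the blank, so that isn't what happened.

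Could the assay be too insensitive, then? One turnover per enzyme makes 2 µM product, or about 0.02 absorbance units over a centimetre, somewhat less in a plate. Even one turnover a minute would add roughly 0.1 in ten minutes, so any activity she has missed must be very slow. Glutathione at 5 mM is generous, and although weak CDNB binding could keep the rate low, that would simply be low activity under her conditions.

The protein is folded, so wholesale denaturation isn't the explanation either. It might prefer another substrate or pH, or use glutathione for different chemistry, since belonging to this family doesn't guarantee CDNB activity. But none of that contradicts her, because she only claims that she can't detect activity in this reaction.

I think her conclusion stands without further controls. The first isoform catalyses glutathione conjugation of CDNB, and the second has no detectable CDNB-conjugating activity under the conditions tested.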